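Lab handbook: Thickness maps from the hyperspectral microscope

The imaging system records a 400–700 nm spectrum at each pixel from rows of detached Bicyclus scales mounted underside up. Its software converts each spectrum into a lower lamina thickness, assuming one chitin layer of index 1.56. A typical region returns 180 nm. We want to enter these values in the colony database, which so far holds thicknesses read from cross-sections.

1. Label the software output as fitted thickness. Lamina spectra tend to sit 40–80 nm redward of calculations from sections, so merging raw values could create a false biological difference.

2. Include the objective's illumination cone in the fit, because oblique light shortens peak wavelengths.

3. Provisionally subtract 20–25 nm, which is the thickness equivalent of that redward displacement. A fitted 180 nm becomes 155–160 nm. Neither section tilt nor metal coating accounts for the excess, so correcting those will not reconcile the records.

4. Establish this microscope's own offset, because not every lab finds the same discrepancy. Section mapped scales of several thicknesses, taking at least twelve edge-on readings across three scales of each type. Average fitted minus sectioned thickness, and verify that correction on scales you set aside before updating the database.

5. Flag pixels with no clear peak or trough, since steep thickness gradients can erase them. Also flag thicknesses outside 90–260 nm and any multilayer or ridge reflectors, where the correction is untested.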